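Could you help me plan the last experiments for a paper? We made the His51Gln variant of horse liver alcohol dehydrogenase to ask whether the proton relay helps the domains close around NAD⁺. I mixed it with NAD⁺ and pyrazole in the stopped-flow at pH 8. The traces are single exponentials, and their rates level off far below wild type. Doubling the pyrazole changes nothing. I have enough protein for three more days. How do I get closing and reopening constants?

Reporting that plateau as closure could blame the domains for a slow proton transfer. Bound pyrazole must deprotonate and form an adduct. That chemistry is first-order, so extra pyrazole cannot hurry it, and your mutation may have made it limiting.

Spend two days changing the trap. Use trifluoroethanol, which forms no adduct, and caprate, which is already ionized. Follow tryptophan quenching (excitation 295 nm, emission 320–340 nm), starting near 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. Vary both ligands, extrapolate to saturation, and treat wild type identically. Provided closure precedes trap binding, its constants must be the same with every trap, so a large loss with pyrazole alone implicates pyrazole chemistry.

On day three, check with phenol red in nearly unbuffered solution whether proton release matches the slow rate.

Then fit the fastest trap's curves globally by numerical integration, giving each enzyme species its own fluorescence factor. Report the closing and reopening constants as model-dependent, since even that trap may partly limit the rate.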